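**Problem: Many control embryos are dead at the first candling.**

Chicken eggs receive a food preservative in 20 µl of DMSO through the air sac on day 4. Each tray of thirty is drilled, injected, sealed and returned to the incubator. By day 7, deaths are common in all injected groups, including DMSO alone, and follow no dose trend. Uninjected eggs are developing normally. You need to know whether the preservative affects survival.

**Likely cause:** Working by the tray leaves dosed eggs blunt end up until sealing is finished. A wait of only minutes has been linked to extra deaths, probably because the embryo lies directly below the pooled solvent. Rows wait for different times, so this run cannot separate preservative effects from handling.

**Remedy:** Repeat the run, completing one egg at a time.

1. Set out solutions, labels, melted paraffin and a sideways rack beforehand.
2. Randomise live eggs and alternate between groups.
3. Disinfect, drill and dose one egg, leaving its inner membrane unbroken.
4. **Seal it and turn it onto its side within seconds, before picking up another.**
5. Continue incubation horizontally at 37.5°C and 60% humidity, with no standing period.

**Check:** The evidence for this cause is informal, so confirm the repair with vehicle and uninjected eggs. Aim to lose no more than roughly one in ten by day 18.

**If losses persist:** Time the interval from injection to laying down and look for pierced membranes. If both are satisfactory, reduce the volume.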